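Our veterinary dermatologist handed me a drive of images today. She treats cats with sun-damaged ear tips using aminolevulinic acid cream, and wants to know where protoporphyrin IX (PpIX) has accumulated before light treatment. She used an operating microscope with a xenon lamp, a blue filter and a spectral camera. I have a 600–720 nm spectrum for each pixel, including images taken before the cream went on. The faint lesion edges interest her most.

The lamp decides how I should model this. Some of its red light can pass the blue filter and bounce off the ear. Skin autofluorescence declines with wavelength, but leakage climbs, and either could win at a given spot. A background forced to decline would inflate my errors and probably shrink the faint edges she cares about.

So I'll fit nonnegative amounts of PpIX and its photoproducts together with b₀ + b₁(λ − 660)/60, leaving both b terms unrestricted in sign. For the PpIX amplitude a, I'll get a 99.99% confidence half-width h from s²(AᵀA)⁻¹, with s² the residual variance and A the design matrix. Each pixel gets opacity max(0, 1 − h/a), and stays clear if a is zero. That lets an inflamed, blood-rich patch be judged against its own noise.

I don't know that a line suffices for cat skin. I'll examine the pre-cream residuals and add curvature only if a pattern persists. Then I'll add known PpIX signals to those spectra and see how much I recover.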